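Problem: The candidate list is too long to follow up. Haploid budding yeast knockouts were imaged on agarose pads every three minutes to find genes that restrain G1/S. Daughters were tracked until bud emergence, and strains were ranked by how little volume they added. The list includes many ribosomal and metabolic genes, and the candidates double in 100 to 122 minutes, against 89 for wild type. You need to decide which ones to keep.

Solution: Rescore every knockout on G1 duration at matched birth volume. Split the birth-size range shared with wild type into ten bins, compute knockout minus wild-type median duration in each, and take the mean. Keep strains whose shortening exceeds wild-type replicate noise, expecting real effects of around 10 minutes.

At these doubling times, a slow daughter buds roughly on schedule and therefore adds less volume, which mimics inhibitor loss. Normal timing with low gain indicates a growth defect. Verify that wild-type timing holds on carbon sources giving similar growth rates.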